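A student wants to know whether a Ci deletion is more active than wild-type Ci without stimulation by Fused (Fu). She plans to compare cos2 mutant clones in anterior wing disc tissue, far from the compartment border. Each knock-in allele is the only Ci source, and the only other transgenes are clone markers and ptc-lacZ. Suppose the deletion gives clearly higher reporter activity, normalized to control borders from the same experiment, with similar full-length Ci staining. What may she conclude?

Question 1. When can clones lacking Cos2 give a misleading picture of a Ci variant?

They can mislead when they are used to test responsiveness to overexpressed, membrane-tethered Fu. Wild-type Ci can rise while a variant missing Fu sites stays flat or falls, even though it responds with Cos2 present. Such a variant has to be judged with Cos2 and at the anterior-posterior border.

Question 2. Does that difficulty affect her comparison?

It does not. Her clones contain no added Fu, and she is asking about activity without Fu stimulation. Plain cos2 clones are a good test of that. She needs no extra crosses with activated Fu to answer her question.

Question 3. How should she read the brighter reporter signal?

She should take it at face value. Each allele is the sole source of Ci, normalization puts the samples on a common scale, and similar staining argues against a simple difference in abundance. She should conclude that the deletion has higher Fu-independent activity than wild-type Ci in cos2 clones.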